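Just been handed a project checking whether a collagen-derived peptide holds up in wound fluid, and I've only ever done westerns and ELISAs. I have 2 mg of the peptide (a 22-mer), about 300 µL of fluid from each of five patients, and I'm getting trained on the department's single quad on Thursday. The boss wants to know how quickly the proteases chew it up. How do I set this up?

Spike the peptide into diluted wound fluid at 37 °C, quench aliquots over time, and measure the remaining full-length peptide to get a half-life for each patient.

Make a 1 mM stock and freeze aliquots in low binding tubes. Spin the fluids, aliquot and store at minus 80 °C, handling them as potentially infectious. On Thursday, bring 10 µM peptide and ask for help setting up selected ion monitoring of its strongest charge states, probably 2+ to 4+. Start on C18 with 5 to 50% acetonitrile over ten minutes, with 0.1% formic acid.

Pilot with pooled fluid, because activity varies enormously. Make 200 µL containing 10% fluid and 20 µM peptide in 50 mM Tris, 150 mM NaCl and 5 mM calcium chloride, pH 7.5. Avoid your western inhibitor cocktail and EDTA. At 0, 5, 15, 60, 240 and 1,440 minutes, add 20 µL to 60 µL of cold acetonitrile with 1% formic acid and an unrelated peptide as internal standard. Spin, then dilute the supernatant tenfold with water.

Oxidation can be mistaken for cleavage, especially if your sequence contains methionine, so run full scans of early and late pilot samples for oxidised peptide (m/z higher by 16 divided by the charge, per oxygen). If it is appreciable, monitor those ions in every aliquot and add their areas to the unmodified peptide's, since both are uncleaved. A buffer control may not oxidise to the same extent.

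For time zero, quench before adding peptide. Include fluid alone and peptide in buffer, and try methanol if recovery is poor. Adjust dilution and timing, then run all five patients in triplicate at one dilution and fit exponential decays to the ratios of total full-length peptide to internal standard.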